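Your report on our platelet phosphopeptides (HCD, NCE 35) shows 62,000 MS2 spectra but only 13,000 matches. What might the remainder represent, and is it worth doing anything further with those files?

A 21% match rate is within the usual range for phosphopeptide samples, though toward the lower end, and those files are worth one more pass.

Much of the remainder will be weak spectra, co-isolated precursors and background ions. The recoverable part probably includes phosphopeptides whose fragments lost phosphoric acid at NCE 35, and peptides outside the search settings. Platelets add two good candidates: calpain cleavage products with non-tryptic ends, and sialylated glycopeptides, which co-enrich with phosphopeptides.

I would first re-search in FragPipe with MSBooster rescoring, allowing two or three missed cleavages and three phosphates per peptide. Compare that with MSFragger's labile mode, using STY mass offsets of 0, 79.96633, 159.93266 and 239.89899, delta mass localisation and a -18.01056 fragment remainder. Remove variable phospho for that search: so little phosphate survives this energy that offsets alone usually match more spectra than both together. Localise with PTMProphet in lability mode. Then take one representative file through a semi-tryptic search and an open search (about -150 to +500 Da) to reveal cleavage products and unexpected modifications. For a quick glycopeptide check, look for MS2 ions at m/z 204.087, 274.092 and 292.103, and run a glyco search if they are common.

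Apply whatever helps to all the files, keeping 1% FDR and a site localisation probability of at least 0.75. Judge the gain by localised sites, since extra matches often repeat known peptides. If little changes, carry on with the existing results, and compare NCE 28 to 30 with 35 next time.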